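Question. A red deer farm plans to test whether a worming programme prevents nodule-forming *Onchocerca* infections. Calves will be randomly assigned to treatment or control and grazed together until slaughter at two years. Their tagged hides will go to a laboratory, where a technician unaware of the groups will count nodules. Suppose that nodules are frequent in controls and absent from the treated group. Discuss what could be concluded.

Model answer. Unequal exposure to biting flies is the obvious objection, but the animals are randomised and share their grazing. More troubling is that the outcome is scored on just one product of a separation. Whatever is attached to the other product drops out of the count, so loss can pass for absence. Likewise, spinning a small batch of drug-carrying vesicles to remove free cargo can erase nearly all their signal, probably because few vesicles are recovered.

Here the separation is skinning, and it happens to sort the parasites by species. *O. jakutensis* nodules adhere to the hide, but those of *O. flexuosa* tend to remain in the back-muscle fascia. Counts will therefore omit most *O. flexuosa* in both groups, and the farm could claim complete protection for deer that are still infected.

The result would support protection against *O. jakutensis* nodules. It could not show that *O. flexuosa* was prevented, or even uncommon. For the broader claim, the technician should examine each untrimmed carcass alongside its hide, covering the fascia from shoulder blades to sacrum and the thighs. Worms from both surfaces should be identified by morphology and nd5 or cox1 sequencing, and the groups compared separately for each species.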